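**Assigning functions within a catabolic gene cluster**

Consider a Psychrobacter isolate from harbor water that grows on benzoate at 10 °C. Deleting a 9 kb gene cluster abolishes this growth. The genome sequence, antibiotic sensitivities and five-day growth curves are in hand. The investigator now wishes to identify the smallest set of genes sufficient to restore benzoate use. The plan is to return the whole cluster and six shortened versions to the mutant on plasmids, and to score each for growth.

All seven comparisons depend on a backbone that the mutant can maintain. The customary choice, pBBR1MCS-2, can fail to replicate in Psychrobacter despite its broad host range. Conjugation then delivers DNA but yields no true transconjugants, however carefully it is optimized. Switching to ColE1 offers no assurance either. Establish the vector before building the series.

1. Obtain a shuttle with a replicon from a native Psychrobacter plasmid. This is the most consequential choice. Candidates include pPS-BR, pPS-NR and the pPCV series. Confirm that yours has an E. coli origin, an appropriate marker and, for mating, an origin of transfer.

2. Failing that, amplify a native replication gene together with its promoter and origin. Place the module in a mobilizable backbone, leaving existing functions intact. Check the genome for resident plasmids and avoid closely related replicons, which may be incompatible.

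3. Allow for the 9 kb insert. A replicon from a large plasmid is a reasonable candidate, although it is not known to outperform those from small plasmids.

4. Mate the empty vector into the deletion mutant. If plain pBBR1 is still of interest, include it and compare transconjugants per recipient. Success with the shuttle alone points to replication. When both fail, check the donors against a permissive host before investigating selection, restriction and alternative replicons.

5. Purify transconjugants and recover intact plasmid. Grow them for five days without antibiotic on a carbon source the mutant can use, plate nonselectively, and determine the fraction of colonies that remain resistant.

Clone the series only into a backbone that passes these checks. Confirm that the full cluster restores growth before interpreting the shortened versions.

Experience with unmodified pBBR1 is inconsistent across laboratories, for unknown reasons. Evidence of failure covers few strains, and at least one strain can be complemented with it. Steps 4 and 5 decide the matter for the isolate at hand.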